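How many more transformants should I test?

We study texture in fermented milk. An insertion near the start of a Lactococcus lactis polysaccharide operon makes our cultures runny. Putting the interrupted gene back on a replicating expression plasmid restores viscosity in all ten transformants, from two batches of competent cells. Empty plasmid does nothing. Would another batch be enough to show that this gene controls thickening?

More transformants could all mislead you identically. Unlike empty plasmid, yours can cross over with the interrupted gene and may reactivate silenced polysaccharide genes behind it. How commonly this occurs is unknown, so test the clones you have.

From your viscosity cultures, quantify a downstream transcript in parent, mutant, empty-plasmid and rescued strains. Check the rescued strains by PCR for plasmid-chromosome junctions and, using primers outside the cloned segment, for insertion loss. Thick milk with downstream genes still off means your gene suffices. Restored downstream expression leaves the responsible gene undecided.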